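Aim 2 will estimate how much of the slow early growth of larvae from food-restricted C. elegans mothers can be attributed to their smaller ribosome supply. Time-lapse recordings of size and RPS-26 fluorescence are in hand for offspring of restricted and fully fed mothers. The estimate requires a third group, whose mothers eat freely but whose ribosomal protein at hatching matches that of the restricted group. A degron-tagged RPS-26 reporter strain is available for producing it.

The usual approach takes any germline TIR1 line and escalates auxin, but *gld-1p* can leave hatchlings undepleted even at 1 mM, making ribosomes appear irrelevant. We will therefore fix the driver first, using *sun-1p*, which acts in the germline and early embryo. Mothers will receive 250 µM IAA for 24 hours from L4 at 25°C. Because driver evidence is limited, we will require 10-15% lower hatchling fluorescence per area than in untreated same-strain controls before estimating anything. Growth will be compared 2.5-6 hours after hatching, since both deficits fade during L1.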